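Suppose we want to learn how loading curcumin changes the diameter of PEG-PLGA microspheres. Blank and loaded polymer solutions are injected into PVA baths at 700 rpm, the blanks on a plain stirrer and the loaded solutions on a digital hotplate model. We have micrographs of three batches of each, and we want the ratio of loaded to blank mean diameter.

Begin with how a particle gets its size. Stirring breaks the liquid into droplets, which harden, so diameter is roughly d = F × K / N. Here F reflects formulation, N is the set speed, and K describes how the apparatus turns that setting into agitation.

Taking logarithms and subtracting at equal N gives:

observed log ratio = log(F_loaded / F_blank) + log(K_hotplate / K_plain).

Matching the settings cancels N but leaves K. Averaging replicates also leaves K, since it is common to every batch on an instrument. Arguing that the speeds could hardly differ enough does not bound K, which may include coupling and plate design. The K ratio can reach about 1.3, although evidence is sparse and your own pair must be measured.

The unwanted term vanishes only when both formulations share a stirrer. Therefore, use one throughout, or make three batches of each formulation on each, with identical vessels, bars and needles. Taking one value per batch, fit log(mean diameter) = formulation + stirrer + interaction. Exponentiate the loaded-minus-blank difference within each stirrer, and report both ratios if they disagree.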